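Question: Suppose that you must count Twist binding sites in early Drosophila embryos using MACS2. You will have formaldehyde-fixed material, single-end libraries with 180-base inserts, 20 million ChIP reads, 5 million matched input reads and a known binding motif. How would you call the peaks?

Model answer: There are two possible sources of local background, the sample itself and a more lightly sampled reference. That choice affects any count of things above background, because an underestimate promotes random bumps into the tally.

Here the reference is the input, and the risk is overstating how widely Twist binds. Limited evidence from liver indicates that matched input can add many weak MACS2 peaks, probably through such underestimation. Whether it does so in embryos needs checking.

I would therefore make the input earn its place. I would run MACS2 with and without it, holding `--nomodel --extsize 180 -q 0.05` constant, exclude blacklisted regions and report both counts. For peaks gained with input, I would measure summit height against adjacent ChIP coverage and motif frequency against matched random regions. Convincing gains, or mainly the removal of artifacts, would justify using it. Mostly flat, motif-poor gains would send me to the no-control list, cleared of obvious input pileups.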